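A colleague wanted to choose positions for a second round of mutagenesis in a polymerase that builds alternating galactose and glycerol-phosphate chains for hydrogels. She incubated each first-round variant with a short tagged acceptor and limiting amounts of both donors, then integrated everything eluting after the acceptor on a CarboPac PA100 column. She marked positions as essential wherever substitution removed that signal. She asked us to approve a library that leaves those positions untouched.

The library should wait, because some supposedly essential positions may tolerate substitution. Adding galactose moves a short acceptor earlier, while adding glycerol-phosphate moves it later. A variant can therefore add five or more repeats and contribute almost nothing to her integration window. Limiting donor makes this especially likely by keeping chains short.

She should rescore the reactions on a 25% polyacrylamide gel that she has shown can separate known short products from acceptor. Each quenched sample is mixed with an equal volume of 2 M sucrose and loaded alongside unreacted acceptor and no-enzyme, no-acceptor, wild-type and single-donor controls. She should image the tag, then stain with Alcian blue and silver. An acceptor-dependent ladder or smear that differs from both the acceptor and the single-transfer product means the variant polymerizes, and its position needs reconsidering.

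For doubtful variants, she can incubate overnight with a hundredfold donor excess and look for late polymer by HPLC. The column remains useful for such long chains and for single transfers. She should then design the library from the corrected map.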